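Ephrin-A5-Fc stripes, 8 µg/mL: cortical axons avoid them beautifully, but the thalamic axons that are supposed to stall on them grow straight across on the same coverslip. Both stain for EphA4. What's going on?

My best bet is that 8 µg/mL is too low for the thalamic response. The cortical axons show that the stripes are active, but stopping can take more protein than repulsion, and EphA4 staining says little about sensitivity. The threshold for your axons is uncertain, so go to at least five times your current dose before calling them unresponsive. Try 2, 8, 16 and 40 µg/mL, preclustered with anti-Fc at a fixed ratio for 30 to 60 minutes, alongside Fc stripes matched to each dose in molarity and antibody concentration. Score the two axon types separately, looking for a dose that shows both responses. Strong laminin can override ephrin, so also try halving yours.

Next I would suspect the dissection. Thalamic nuclei differ considerably in EphA levels and ephrin-A5 responses, so check that you have the nucleus and age expected to stall, and culture rostromedial and caudolateral pieces separately. The third possibility is that the receptor is unavailable, either because it is internal or because the axons' own ephrin-As mask it in cis. Stripping these with PI-PLC should increase responsiveness if masking is responsible.

The quickest way to separate these is a collapse assay on both tissues. Apply clustered ephrin-A5-Fc or Fc at 1 µg/mL for 20 to 30 minutes, fix, and stain with phalloidin. On sister coverslips, bind ephrin-A5-Fc to live axons in the cold and detect it with anti-Fc. Thalamic collapse points to stripe dose or substrate. Poor binding points to the wrong population or unavailable receptor, while good binding without collapse suggests weak downstream signalling or a response other than collapse. In that case, compare phospho-EphA in growth cones on and off the stripes. A difference suggests that they detect the cue and justifies trying more protein.

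Bear in mind that an axon that paused for half an hour and then resumed looks like an uninterrupted crossing once fixed. Film a few dozen growth cones every 2 to 5 minutes, comparing speed and pause duration on and off the stripes. Placing explants so that axons meet the borders head on makes this much easier.

If they collapse but never stall at any dose, switch to membrane stripes or ephrin-A5-expressing cells, since stalling may need mobile ligand or a partner that the purified protein lacks.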